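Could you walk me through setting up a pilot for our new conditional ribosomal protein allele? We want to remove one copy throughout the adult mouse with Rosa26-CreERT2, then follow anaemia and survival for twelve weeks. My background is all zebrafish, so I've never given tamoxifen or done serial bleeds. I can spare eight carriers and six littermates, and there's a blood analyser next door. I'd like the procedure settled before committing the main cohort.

I'd give tamoxifen to six carriers and all six littermates (ideally Cre-positive, since Cre activation itself causes transient anaemia), and oil to two carriers to check leakiness. Have facility staff train you and confirm protocol approval.

At 8 to 12 weeks old, inject 75 mg/kg daily for five days, using 20 mg/ml in corn oil, dissolved overnight at 37°C in darkness. Dose half of each group intraperitoneally and half subcutaneously, rotating sites over the back. Ribosomal protein loss can prime p53, so abdominal oil might injure the gut in carriers alone and overstate lethality. Choose subcutaneous if deletion is comparable. Provide mash and weigh daily for two weeks, then twice weekly.

Collect 30 to 50 µl of saphenous blood into EDTA a week beforehand, then fortnightly, mixing immediately. First check the analyser's minimum volume and mouse settings. Follow haemoglobin, MCV and reticulocytes.

Measure deletion by qPCR in blood at week two and marrow at twelve, since undeleted cells can take over. Agree humane endpoints beforehand, typically 20% weight loss, marked pallor or laboured breathing.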